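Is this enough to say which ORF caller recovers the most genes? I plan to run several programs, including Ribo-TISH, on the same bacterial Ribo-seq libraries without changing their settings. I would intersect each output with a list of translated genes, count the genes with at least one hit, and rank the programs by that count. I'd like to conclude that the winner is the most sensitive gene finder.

**Best answer:** No. Your count gives a call spanning a few codons the same credit as one spanning the entire gene, and that can decide the ranking.

Some callers often report short fragments inside bacterial genes. Ribo-TISH at its defaults, with the best call kept per start codon, does so in E. coli, Listeria monocytogenes, Pseudomonas aeruginosa and Salmonella Typhimurium. Its sensitivity looks around ten times better under a 1% reciprocal overlap rule than under a 70% rule. Weak triplet periodicity might be responsible, as might configuration and filtering, but you can score correctly without settling that.

Switching to stop codon matching would leave the problem in place, as any in-frame nested ORF finishes where its gene does. Do this instead:

1. Put the coding coordinates of your translated genes in `genes.bed`, and each program's calls in its own BED file, with strand in column six.

2. Credit a gene only if one call on its strand covers at least 70% of it and it covers at least 70% of that call. This is the change that matters most. Use `bedtools intersect -u -s -f 0.7 -r -a genes.bed -b caller.bed | wc -l`, then divide by the total number of genes in your list. If you care about frame, insist that the same call shares the stop as well.

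3. Rescore the identical calls with `-f 0.01` and `-f 0.9`, and put the three sensitivities side by side. Do this even if the precision-recall areas barely move, since your claim is about gene counts.

4. For any program that loses many genes between 1% and 70%, open some of those genes in a genome browser. Small calls within the gene mean truncation. Adjacent or oversized calls are another kind of mismatch.

5. If you also use stop matching, compare that score with the 70% one. A large excess consists of calls with the wrong length.

Rank the programs by their sensitivity at 70% reciprocal overlap, and state that rule in your conclusion.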